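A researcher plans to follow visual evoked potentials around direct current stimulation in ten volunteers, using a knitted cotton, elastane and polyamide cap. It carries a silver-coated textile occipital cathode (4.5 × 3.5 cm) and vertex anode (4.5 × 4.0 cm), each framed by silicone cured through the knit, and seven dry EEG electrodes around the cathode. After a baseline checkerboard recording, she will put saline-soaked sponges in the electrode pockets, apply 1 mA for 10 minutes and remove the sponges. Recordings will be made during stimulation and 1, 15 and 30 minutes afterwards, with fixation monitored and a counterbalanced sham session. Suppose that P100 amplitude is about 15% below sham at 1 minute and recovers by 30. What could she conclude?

The notable detail is that wet sponges sit in an absorbent knit, close to dry recording electrodes. If saline spread through the fabric, it could enlarge the cathode, lower the current density and bridge the EEG contacts. A reduced P100 that recovered as the cap dried might then resemble a physiological after-effect.

For that to happen, saline would need a route out of the pocket. Wicking follows the spaces between fibres, and silicone cured through the knit fills those spaces with a water-repellent barrier around each electrode. The sponges are also present only briefly and are removed before the after-effect recordings. Moreover, the sham session uses the same cap and wet sponges for the same time, so any residual dampness would affect both conditions. It is not a credible explanation for a 15% difference between them.

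Provided that the difference is statistically reliable in a paired comparison of baseline-corrected amplitudes, she can conclude that 10 minutes of occipital cathodal stimulation at 1 mA temporarily reduced the P100 relative to sham, with recovery by 30 minutes. The nominal current density at the cathode is about 0.063 mA/cm² over 15.75 cm². Fixation monitoring and counterbalancing guard against gaze and order effects, and the 1-minute recording is made with the current off. The result is consistent with a short-lived reduction in visual cortical excitability, delivered and measured through the textile cap.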